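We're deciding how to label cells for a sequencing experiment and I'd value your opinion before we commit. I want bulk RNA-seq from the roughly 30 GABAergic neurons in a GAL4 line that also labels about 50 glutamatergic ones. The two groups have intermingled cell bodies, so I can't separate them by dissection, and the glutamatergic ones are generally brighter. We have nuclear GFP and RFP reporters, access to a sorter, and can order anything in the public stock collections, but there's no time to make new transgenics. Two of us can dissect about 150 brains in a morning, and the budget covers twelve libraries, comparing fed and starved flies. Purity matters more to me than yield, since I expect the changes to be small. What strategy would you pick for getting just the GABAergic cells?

I would sort for two colours, using your GAL4 to drive nuclear GFP and a Gad1-LexA knock-in, such as the Trojan line, to drive LexAop nuclear RFP. Order a LexAop reporter if yours are both UAS. Collecting double positives identifies GABAergic cells directly, so a labelling failure mostly costs yield. VGlut-GAL80 is simpler, but your brighter glutamatergic cells are the likeliest to escape suppression and contaminate the sort.

Before committing, image five to ten brains to confirm about 30 double-positive cells, with GABA staining to check their identity. Sort in purity mode with a 100 micron nozzle, a viability dye, strict singlet gates and single-colour controls, since a green cell stuck to a red one is your main risk.

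Your 150 brains contain 4,500 targets, and I would plan on recovering 10 to 20%. Splitting each morning between fed and starved flies gives roughly 200 to 450 cells per sample, enough for a low-input method such as Smart-seq2. Six mornings gives six paired replicates. Sort equal numbers straight into lysis buffer, match the time of day, and prepare all libraries together. Check a pilot sort by qPCR for Gad1 and VGlut first.

If dissociation recovers too few cells, sort nuclei instead, provided your reporters stay in them. If Gad1-LexA labels poorly, use VGlut-LexA driving RFP and collect green-only cells, after confirming that it marks all 50.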